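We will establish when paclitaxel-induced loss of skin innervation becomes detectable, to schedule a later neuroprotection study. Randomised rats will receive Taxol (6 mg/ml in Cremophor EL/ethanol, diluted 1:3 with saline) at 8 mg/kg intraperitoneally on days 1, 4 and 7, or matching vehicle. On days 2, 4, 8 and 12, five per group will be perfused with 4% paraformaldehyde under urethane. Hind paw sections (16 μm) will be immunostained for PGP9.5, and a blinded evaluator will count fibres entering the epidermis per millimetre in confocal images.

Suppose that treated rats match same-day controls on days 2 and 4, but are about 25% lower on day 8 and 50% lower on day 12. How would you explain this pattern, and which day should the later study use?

Consider what a sensory ending in the paw experiences. After the first injection, paclitaxel reaches its axon and its cell body in the dorsal root ganglion, binding microtubules and disturbing transport and mitochondrial function. The ending must keep remodelling as the epidermis turns over, but it can manage for a while on existing supplies. On days 2 and 4 it may be stressed, yet it still crosses into the epidermis and gets counted. With the second and third doses, maintenance falls behind and endings retract or degenerate. Drug retained in the tissue and degeneration already under way let the loss continue after day 7.

That ending also encounters Cremophor and ethanol, and Cremophor can itself affect nerves. However, your controls receive the same vehicle on the same schedule and are collected on the same days, so its effect is already in the comparison. To obscure the time course, it would have to remove a large share of the fibres by itself, which is unlikely after three intraperitoneal doses and would show as falling control counts.

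In its last minutes, the ending experiences urethane anaesthesia and then fixative. That interval is far too short to dismantle half the innervation or clear its PGP9.5, and both groups go through it. A handling artefact would also not explain agreement at the early times followed by a growing gap.

I would read your pattern as cumulative, delayed loss of intraepidermal fibres, first apparent on day 8, with onset somewhere after day 4. Use day 12 as the main endpoint for the neuroprotection study, because a 50% deficit gives much more room to detect partial rescue than a 25% deficit does. Start the protective treatment before or with the first paclitaxel dose, keep the matched vehicle group, and add day 8 only if you also want to know whether onset is delayed.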